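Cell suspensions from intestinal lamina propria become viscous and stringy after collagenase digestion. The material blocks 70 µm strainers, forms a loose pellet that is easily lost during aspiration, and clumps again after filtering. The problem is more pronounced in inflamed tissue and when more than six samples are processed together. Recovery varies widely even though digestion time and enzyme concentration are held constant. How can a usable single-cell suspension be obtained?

The stringy material is almost certainly DNA from dying cells, so add fresh DNase I at about 100 µg/ml to the digest. DNase needs magnesium and calcium, so use RPMI or complete HBSS with 2 to 5% serum, and rinse the tissue twice after epithelial stripping to remove EDTA. To rescue a viscous sample, add 100 to 200 µg/ml DNase for five to ten minutes at 37°C. Rapid thinning confirms the cause.

If it stays slimy, residual mucus is the next suspect. Wash the opened gut thoroughly and give it ten minutes in 1 mM DTT before stripping, rinsing this out too.

Then reduce the cell death. Inflamed tissue already contains dying cells and neutrophil DNA, and large batches add waiting time. Work in staggered groups of four to six, keep waiting tissue in cold medium with serum, and scale the digest volume to tissue weight. For inflamed samples, try two 15 to 20 minute digests, moving the released cells onto ice after each.

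Filter through 100 µm before 70 µm, spin at 400 to 500 g for five to seven minutes, and pipette off the supernatant, since vacuum can pull out the whole pellet. Keep DNase in the first wash, and switch to buffer with 2 mM EDTA only once the viscosity has gone. If debris persists, a 40/80% Percoll gradient helps, at some cost in yield.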